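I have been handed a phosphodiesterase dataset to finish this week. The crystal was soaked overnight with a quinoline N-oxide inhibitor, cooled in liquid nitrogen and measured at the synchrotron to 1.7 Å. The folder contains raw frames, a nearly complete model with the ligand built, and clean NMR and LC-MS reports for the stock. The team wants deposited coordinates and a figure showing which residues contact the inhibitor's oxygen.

Most people would polish the model with the existing N-oxide restraints. But those reports describe only the stock. The oxygen can migrate to carbon, most likely giving the 2-quinolone, while the wrong model still looks tidy. Evidence for this is sparse and the beam's role is inferred, so I need to look for myself.

My main job is locating that oxygen. I will remove the ligand and nearby waters, calculate a simulated-annealing omit map, exclude a flipped ring, and see which atom carries the oxygen density. After N-oxide refinement, negative density on oxygen plus a positive peak 1.2–1.4 Å from a neighboring carbon would suggest migration. Negative density alone would suggest loss.

If migration looks plausible, I will refine both isomers identically with separate restraints, comparing local peaks, oxygen B-factors and hydrogen bonds. R-free cannot decide this. Growth from early to late frames would implicate X-rays.

I will deposit whichever species the density supports and report what was added. A migrated oxygen's contacts cannot explain the inhibitor's potency. If the map is ambiguous, I will keep the N-oxide and say so.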